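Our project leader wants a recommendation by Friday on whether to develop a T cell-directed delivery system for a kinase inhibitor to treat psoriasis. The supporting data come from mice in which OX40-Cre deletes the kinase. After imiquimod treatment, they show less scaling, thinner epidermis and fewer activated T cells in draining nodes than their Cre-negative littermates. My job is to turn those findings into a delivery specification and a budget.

The whole specification depends on which cell has to lose the kinase, and these data do not tell me. The OX40 knock-in recombines through much of the healthy epidermis and its follicles. I therefore have to read this as a knockout in keratinocytes and T cells together. If keratinocytes account for the protection, we would be building a carrier that misses the relevant cells. The quieter nodes do not help, because T cell activation can follow the state of the skin.

I will recommend funding the attribution first. We should measure deletion of our allele in sorted keratinocytes and T cells, since the evidence for this epidermal activity rests on reporter imaging and just one floxed gene. Unless keratinocytes are spared, we need irradiated, congenically marked, Cre-negative recipients of Cre-positive marrow, with either floxed or wild-type kinase alleles. Mutant and control hosts should receive wild-type marrow in parallel. I will budget eight to twelve weeks, plus a chimerism check, before imiquimod.

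Protection that follows the donor, confirmed with purified T cells, would support T cell delivery. Protection that follows the host would point us toward the skin.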